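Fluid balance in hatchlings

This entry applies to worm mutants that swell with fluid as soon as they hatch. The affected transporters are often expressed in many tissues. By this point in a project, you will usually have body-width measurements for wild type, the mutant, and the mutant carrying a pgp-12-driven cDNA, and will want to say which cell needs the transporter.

Rescue is usually read as proof of excretory cell autonomy, but pgp-12 and glt-3 also drive expression in other embryonic tissues, which might supply the activity.

1. Image your fragment's reporter throughout embryogenesis, because the size of this risk is unknown.
2. Confirm with the cleaner 785 bp T28H11.8 promoter, driving either the cDNA or ZIF-1 against ZF1-tagged transporter. Until then, write only "consistent with autonomy."
3. For depletion, include tag-only, no-driver animals, because endogenous ZIF-1 removes tagged proteins from early somatic cells. Use zif-1(gk117) if the transporter is needed then.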